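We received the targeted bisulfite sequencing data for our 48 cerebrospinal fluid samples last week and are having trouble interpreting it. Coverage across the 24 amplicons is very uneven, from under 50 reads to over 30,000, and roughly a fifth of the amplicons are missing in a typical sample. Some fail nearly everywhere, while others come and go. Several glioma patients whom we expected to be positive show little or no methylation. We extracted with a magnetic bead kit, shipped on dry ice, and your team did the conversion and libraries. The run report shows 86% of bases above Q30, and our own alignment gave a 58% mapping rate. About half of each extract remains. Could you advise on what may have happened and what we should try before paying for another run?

My best bet is that too few intact DNA molecules reached the PCR. CSF often yields only a few nanograms or less, and bisulfite destroys much of that. Amplicons then drop out at random, and thousands of reads may descend from a handful of molecules, missing the tumor entirely. Your Q30 figure argues against a sequencing fault, so simply sequencing deeper is unlikely to help.

The amplicons that fail nearly everywhere probably have a design problem, such as competing primers or excessive length. These need rebalancing, a separate pool, or redesign to about 70 to 120 bp. Primer dimers could also explain the modest mapping, so inspect the unmapped reads, trim adapters, and check that the aligner's strand setting suits the library, trying non-directional mode in Bismark.

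Some gliomas also shed very little DNA, especially low-grade tumors or those away from CSF spaces, and leukocyte DNA dilutes the signal if the fluid was not spun promptly. Check that your markers are methylated in matched tissue and, where possible, look for a known tumor mutation in the CSF by digital PCR. For now, treat the negatives as inconclusive.

The quickest way to separate these causes is to plot dropout against DNA input for each sample and against length for each amplicon. Ask us for the input amounts, library traces, conversion rates and any control results. Then measure 1 to 2 µL of several good and bad extracts by short-amplicon qPCR, including a dilution to reveal inhibition from bead carryover.

Before committing the remaining extracts, pilot the revised panel on fragmented control DNA with known methylation at 0.5, 2 and 10 ng. Failure at every input implicates the panel, while failure only at low input sets your minimum. Rerun samples that clear it, using the whole remainder. For the rest, use methylation-specific digital PCR on two or three markers, or extract more CSF, ideally 3 to 5 mL. If a key marker still drops out, a second assay elsewhere in its island, ideally on the opposite strand, may recover cases by sampling different molecules. Count either as positive, and check the gain against added false positives in control CSF.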